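When getting into a sample depends on a trait that varies among its members, the sample misdescribes the whole. Today's reading gave me two examples.

Inpatient records omit heart attack patients who die in the emergency department if a country bills those visits as outpatient care. Because the missing patients all died, that country's mortality looks lower than it would under another's billing rules.

Spinning debris out of detergent-free worm homogenates also removes membranes and their attached proteins. If one genotype sends more of a protein into the pellet, the liquid suggests that it has less, although the protein has only moved.

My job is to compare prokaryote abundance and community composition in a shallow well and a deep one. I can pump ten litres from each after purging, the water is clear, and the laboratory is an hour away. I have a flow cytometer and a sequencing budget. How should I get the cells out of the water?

I would normally reach for a 0.22 µm filter. Its pores would be my billing rule and its outflow my discarded pellet. Totals taken from the filter would read low, and a well with smaller cells could look both poorer and different in makeup.

In coastal seawater, about a tenth of prokaryotes pass such filters, 9-15% with polyethersulfone, and they are a smaller, taxonomically distinct set. I suspect the same problem in groundwater, but cannot borrow the percentage.

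I will take abundance from unfiltered water, with a threshold that includes dim cells. For sequencing, I will collect on 0.22 µm and then 0.1 µm, extract both, and count each filtrate to measure what escapes from each well.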